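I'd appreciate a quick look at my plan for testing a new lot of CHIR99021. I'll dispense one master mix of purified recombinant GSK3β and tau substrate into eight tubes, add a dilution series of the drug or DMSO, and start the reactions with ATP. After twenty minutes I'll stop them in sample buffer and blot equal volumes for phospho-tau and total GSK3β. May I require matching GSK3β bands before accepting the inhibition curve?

Yes, require matching total GSK3β bands, within your normal blotting variation. Every tube starts with the same amount of purified enzyme, and you are sampling the entire reaction mixture, so that band is a fair check on dispensing, loading and transfer.

The rule causes trouble in living tissue. In embryonic goose skin, CHIR99021 lowers the total signal for several days, and insisting on equality can disqualify correctly treated samples. Your tubes have no cells to make or degrade the enzyme and no cell populations to change. Here the drug should alter activity while the amount stays fixed.

Run the series and the DMSO control on one gel, with exposures in the linear range. Confirm that GSK3β is even across the lanes. Then subtract background from each phospho-tau band, express it as a percentage of the DMSO value, and plot it against drug concentration.

If one GSK3β band is clearly out of line, rerun that sample, and remake the reaction if the mismatch persists. Once the bands agree, accept the curve.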